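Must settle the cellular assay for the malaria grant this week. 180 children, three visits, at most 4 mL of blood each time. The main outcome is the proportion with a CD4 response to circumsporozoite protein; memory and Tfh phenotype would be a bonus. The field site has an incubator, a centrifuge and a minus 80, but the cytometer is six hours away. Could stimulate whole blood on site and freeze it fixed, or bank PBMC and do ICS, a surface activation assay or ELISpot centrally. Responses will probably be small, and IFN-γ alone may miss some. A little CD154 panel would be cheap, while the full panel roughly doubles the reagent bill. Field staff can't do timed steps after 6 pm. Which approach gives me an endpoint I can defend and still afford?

I'd stimulate whole blood on site, freeze it fixed and run a small intracellular panel of CD154 and three cytokines centrally. It avoids the cell losses of banking PBMC from 4 mL, catches responses that lack IFN-γ, and CD154 with cytokines is an established circumsporozoite readout.

Within two hours of collection into sodium heparin, set up 1 mL with circumsporozoite peptides at 1 to 2 µg/mL each, 1 mL with matched DMSO and 0.5 mL with a positive control, all with anti-CD28 and anti-CD49d. Start by 10 am, add brefeldin A at two hours, and at six hours treat with EDTA, lyse, fix and freeze in 10% DMSO medium at minus 80. If morning bleeds are unrealistic, add brefeldin by 5 pm and harvest next morning at a fixed 18 hours. Use one schedule throughout and ship on dry ice.

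Stain for CD3, CD4, CD8, CD154, IL-2, TNF and IFN-γ, using clones that work after fixation, and batch each child's visits together. Count CD4 cells expressing CD154 plus at least one cytokine, reporting CD154-only cells separately. Keep the cytokines even if money is tight, because CD154 alone can have high background after overnight stimulation and overcount responders despite subtraction. Prespecify a responder rule, such as three times background plus a one-sided Fisher's test against the blank at a 1% false discovery rate, accepting that it will miss some weak responses. Aim for 100,000 CD4 events per tube. With 180 children, your overall proportion will have a 95% interval of about seven points either way at worst.

Budget for 1,620 tubes plus 15% spare. Freeze each in two aliquots and reserve the full panel for about 30 children, which adds roughly a sixth to the reagent bill if it replaces their small panel. CXCR5 and CCR7 can stain poorly after fixation, so keep phenotype exploratory.

Write in a pilot of 10 to 20 donors, including likely responders and malaria-naive adults, to fix the timing and cutoff. CD154 background varies between labs and may differ in fresh blood or at six hours, so check how well CD154 alone, any cytokine and the combination separate those groups. I'd choose banked PBMC with a surface activation assay only if Tfh became a main aim and you could arrange reliable separation and liquid nitrogen storage. IFN-γ ELISpot would miss the very responses you're worried about.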